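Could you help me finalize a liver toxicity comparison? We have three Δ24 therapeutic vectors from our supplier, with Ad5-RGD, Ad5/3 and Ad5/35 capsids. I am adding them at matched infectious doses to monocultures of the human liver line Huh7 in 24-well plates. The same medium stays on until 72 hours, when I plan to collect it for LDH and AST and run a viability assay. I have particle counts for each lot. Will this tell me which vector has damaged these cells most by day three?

Serum enzymes in a mouse given intravenous Δ24 virus can reflect two separate events. An early rise tracks capsid-associated death of Kupffer cells and can clear from the blood, while later, potentially severe injury is linked to viral gene expression in the liver. That is why mice need sampling at both about 12 hours and 48–72 hours.

Your Huh7 monocultures contain no Kupffer cells, and no circulation or medium change removes what the cells release. Your 72-hour endpoint suits your question, so proceed as planned.

1. Seed equal cell numbers and distribute treatments across each plate. Include vehicle wells, medium-only blanks and wells for complete detergent lysis.
2. Apply the matched infectious doses and note the particle doses alongside them, since lots can differ in particles per infectious unit.
3. At 72 hours, inspect the monolayers, collect the medium, spin out debris and assay it promptly.
4. After subtracting blanks, calculate percent LDH release as 100 × (treated − vehicle) / (fully lysed − vehicle). Use AST and viability as supporting measures, since released enzymes can lose some activity in warm medium.
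5. Repeat on separate days, averaging replicate wells within each run. Compare vectors by ANOVA with run as a block, followed by Tukey's test.
6. Report the ranking as damage to Huh7 cells by day three. This is a human tumor line in which the vectors can replicate, so the ranking does not establish safety for normal liver.

If you later move into mice, take the early and the late blood sample. Results in animals are mixed between labs, so verify those times with a small vehicle-controlled time course in your own strain. For these plates, one harvest is enough.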